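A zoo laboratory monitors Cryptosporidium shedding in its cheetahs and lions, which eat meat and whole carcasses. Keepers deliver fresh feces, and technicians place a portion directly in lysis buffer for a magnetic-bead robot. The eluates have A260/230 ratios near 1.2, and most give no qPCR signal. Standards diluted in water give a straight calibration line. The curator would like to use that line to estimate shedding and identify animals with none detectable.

The low A260/230 ratio in directly extracted feline feces suggests that more than DNA reached the eluate. It does not prove inhibition, but it gives reason to doubt a calibration made in water.

Write the observed Ct as the clean-template Ct plus a delay, ΔCt. Since product roughly doubles per cycle, the calibration reports about 100 × 2^(−ΔCt) percent of the real amount. A five-cycle delay leaves about 3%, and scarce targets go undetected.

The delay can be isolated by holding the template constant. Put equal amounts of a control target that the feces lack into extract reactions and water reactions. Then ΔCt is the extract Ct minus that run's mean water Ct. Values above 1 show inhibition, and values above 3 show strong inhibition.

Reducing the delay requires separating contaminants from DNA. Chloroform:methanol takes up lipids but dissolves DNA poorly, so washing before lysis should leave the target in the solids. This leads to the following procedure, performed in a fume hood with chloroform-resistant tubes.

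1. Homogenize the specimen and take 100 mg.
2. Add 1 mL of 2:1 (v/v) chloroform:methanol.
3. Agitate hard for 30 seconds, followed by 10 seconds of vortexing.
4. Spin for 5 minutes at 2,000 rpm, adjusting for the rotor if separation is poor.
5. Send both liquid layers to halogenated waste, retaining the pellet and any interface solids.
6. Evaporate the solvent at 40°C for at least 10 minutes.
7. Begin the usual extraction with the dry material.

For domestic cats, expect the delay to shrink by three or four cycles. The evidence does not extend to big cats or other platforms, and it does not rank the wash against bead beating or stool buffers. Therefore, process paired aliquots both ways. Because the spike enters after extraction, it cannot show losses, so include known positives. Adopt the wash if ΔCt decreases and those positives appear no later.

Continue measuring ΔCt afterward, and dilute or repurify inhibited eluates before reporting any animal as negative.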